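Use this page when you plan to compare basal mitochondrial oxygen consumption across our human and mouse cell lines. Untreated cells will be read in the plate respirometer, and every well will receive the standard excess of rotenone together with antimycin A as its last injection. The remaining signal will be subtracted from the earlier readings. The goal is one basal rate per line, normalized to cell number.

Complex I inhibitors need a dose set for each line when an effect is to be attributed to that enzyme, because blocking concentrations do not reliably transfer. Here the injection only defines non-mitochondrial oxygen consumption, and antimycin A blocks the chain downstream of complex I. The routine procedure applies.

1. Seed replicate wells evenly and include cell-free wells. These let you correct for instrument background.
2. Record basal consumption until it is steady. A drifting signal would distort the comparison.
3. Inject the usual mixture into every well. Antimycin A stops flow through complex III even if the lines differ in their sensitivity to rotenone.
4. Wait for a plateau and average those readings. This is the oxygen use that continues without the respiratory chain.
5. Subtract the plateau from the basal rate and divide by cell number. This puts all lines on the same footing.

Searching for a minimal dose or testing knockout growth would add nothing, since you make no claim about complex I specifically. Keep the standard mixture and report the corrected rates.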